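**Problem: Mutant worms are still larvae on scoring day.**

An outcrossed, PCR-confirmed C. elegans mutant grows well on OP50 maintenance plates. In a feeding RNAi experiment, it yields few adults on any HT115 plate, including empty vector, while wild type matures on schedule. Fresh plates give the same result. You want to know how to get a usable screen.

A background mutation can be almost invisible on OP50 and severe on HT115, with no RNAi involved. Loss of the copper importer chca-1 behaves this way. Scoring later could therefore give you modifiers of the wrong gene.

**Check:** Compare several outcrossed homozygous lines with wild type and an independent allele on both foods. Use bleached eggs and pure empty-vector HT115, since a lawn containing just 1% OP50 can make an affected line look better. Follow three replicates of over 50 animals to mid-L4, allowing at least five days.

**Fix:** If the independent allele grows normally, use it or a genotyped line that matches it. Delay in all the original lines may reflect linkage. Rescue by 10 µM copper chloride suggests copper deficiency, but do not supplement the screen. Map and sequence the cause, confirm it by transgenic rescue, and select recombinants. Then reset the scoring time.

**Limits:** The evidence rests on one stock, so copper may not explain yours. A delay shared by independent alleles and rescued by the intended gene belongs in your baseline.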